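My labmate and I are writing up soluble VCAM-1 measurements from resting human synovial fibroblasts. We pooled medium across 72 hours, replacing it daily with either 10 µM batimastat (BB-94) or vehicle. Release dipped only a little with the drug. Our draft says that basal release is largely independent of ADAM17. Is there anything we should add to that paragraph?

A small dip can arise because ADAM17 contributes little, or because BB-94 leaves prolonged, constitutive shedding mostly intact despite its dependence on ADAM17. Evidence for the latter is limited, but your experiment cannot distinguish them.

Hold that sentence until you have tested two stable ADAM17 shRNAs against a non-targeting hairpin. Confirm that depletion lasts throughout collection, and measure released VCAM-1 per cell. A fall with both shows dependence regardless of the drug result. Back this up by overexpressing TIMP-1, TIMP-2 and TIMP-3 separately, monitoring apoptosis. Only TIMP-3 should suppress ADAM17-dependent release.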